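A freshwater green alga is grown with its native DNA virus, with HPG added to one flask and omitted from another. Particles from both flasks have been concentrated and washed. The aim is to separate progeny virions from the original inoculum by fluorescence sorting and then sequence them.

Signal scales with incorporated HPG times the fraction coupled to dye. Virions contain little protein, so incomplete coupling after 30 minutes can leave them undetectable. Extra dye probably adds nonspecific binding, so extend the time instead. That requires lasting Cu(I), hence oxygen exclusion.

Therefore, click for six hours, sealed and dark at room temperature, using argon-bubbled reagents: 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA, and 25 mM each of sodium ascorbate and aminoguanidine. DNA should remain amplifiable. The optimum is unknown, so compare both durations against matching no-HPG controls.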